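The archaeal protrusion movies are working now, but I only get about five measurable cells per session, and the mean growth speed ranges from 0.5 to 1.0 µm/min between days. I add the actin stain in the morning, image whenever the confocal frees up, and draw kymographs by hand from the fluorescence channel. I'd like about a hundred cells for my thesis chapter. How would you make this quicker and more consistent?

I'd measure growth in unstained cells by phase contrast or DIC, on a widefield scope if the protrusions show there. FastAct can roughly halve protrusion growth in Loki, so your speeds may be low. Variable staining time is my first suspect for the spread.

1. Standardise culture age, temperature and time since mounting.
2. Concentrate cells gently, let them settle, and record six to ten positions per session, aiming for twenty cells from each of five cultures.
3. If you need fluorescence to locate actin, check your vial. Original SPY650-FastAct labels Loki, while FastAct_X and SiR-actin barely do, though other species may differ. Book the confocal and add it at 1:1,000 a fixed time beforehand, at least three hours. Compare speeds with unstained cells from the same culture.
4. Batch drift correction and kymograph generation in Fiji, checking against ten hand measurements.

Report each culture's mean, since those are your replicates. Also check any transmitted-light channel in your existing movies for measurable cells that stained poorly, but count them in the stained group.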